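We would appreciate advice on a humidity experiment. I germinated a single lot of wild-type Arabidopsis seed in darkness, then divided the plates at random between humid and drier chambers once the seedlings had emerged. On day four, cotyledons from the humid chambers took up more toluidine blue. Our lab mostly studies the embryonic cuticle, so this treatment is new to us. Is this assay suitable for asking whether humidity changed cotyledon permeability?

Yes, carry on with seedlings. You would need dissected, full-sized immature embryos if you were attributing the leakage to seed development, since blue seedlings can come from well-sealed embryos. Your groups share a seed lot and met different conditions only after emergence, so embryogenesis cannot explain the contrast. Repeat with independent plates, staining each for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20. Rinse gently, compare the proportion and area of cotyledons stained, and report the difference as an effect on dye permeability after germination.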